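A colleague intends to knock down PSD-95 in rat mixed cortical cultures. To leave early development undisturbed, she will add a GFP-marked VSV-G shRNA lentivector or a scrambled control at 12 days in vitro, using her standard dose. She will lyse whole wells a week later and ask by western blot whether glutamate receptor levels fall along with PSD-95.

At this age many neurons will escape transduction, and their protein will mask the knockdown. Hyaluronidase given with the vector reduces that untransduced share. She should try fresh Type I-S bovine testicular enzyme at 0, 10 and 30 U/mL, no higher, for at least two days. Alone, these doses bring no detectable increase in death, but whether synapses stay unchanged needs checking. She should take the lowest dose that usefully increases GFP-positive neurons after a week, and drop the enzyme if none does, neuron counts fall or scrambled-control blots change.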